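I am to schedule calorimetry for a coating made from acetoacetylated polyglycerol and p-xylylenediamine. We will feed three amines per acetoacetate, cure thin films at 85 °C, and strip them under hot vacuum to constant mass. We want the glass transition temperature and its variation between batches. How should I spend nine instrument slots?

The large surplus gives me pause, since pushing a step can reduce its yield. Gourd seeds soaked in dense Agrobacterium, for instance, yield fewer gene-silenced seedlings than those in a dilute suspension. In these networks, the loss probably requires a singly attached diamine to reach its own enamine. 1,3-Diaminopropane apparently does so, leaving six-membered aminals that survive stripping and lower the transition.

My amines sit on opposite sides of a rigid benzene ring, so the free one cannot reach back. Stripping should turn pendant groups into crosslinks by ordinary exchange. I'll keep the feed, make three independent batches, and run three specimens from each at one heating rate, reporting the mean and the spread between batches.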